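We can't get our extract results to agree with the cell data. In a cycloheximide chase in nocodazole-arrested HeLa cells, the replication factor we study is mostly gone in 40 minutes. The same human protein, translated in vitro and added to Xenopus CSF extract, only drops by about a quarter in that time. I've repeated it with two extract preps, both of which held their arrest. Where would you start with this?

I'd start by finding out which ligase acts in the cells, because the two arrests aren't equivalent. Nocodazole restrains APC/C through the spindle checkpoint, which lets substrates such as cyclin A through, whereas CSF extract uses Emi2. Holding the arrest also doesn't show that your pathway is active.

Repeat the HeLa chase with 1 µM MLN4924 to block cullin ligases, with proTAME plus apcin to block APC/C, and with 10 µM MG132 as a control. Then follow the result:

- If it is a cullin ligase, the extract may lack a priming phosphorylation or a suitable adaptor. Look for a phosphatase-sensitive shift in both systems, and try adding the relevant kinase or adaptor.
- If it is APC/C, release the extract with 0.4 mM calcium, using cyclin B as a positive control.
- If neither rescues it, or those additions fail, try sperm chromatin or cotranslated binding partners, since free protein may not be recognised.

Some of the gap is probably temperature, as the extract runs about 15°C cooler. A quarter lost in 40 minutes means a half-life near 100 minutes, so sample for two to three hours, keeping the translation below a tenth of the volume.

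If decay levels off with a slow-migrating band left over, reticulocyte kinases may have given the protein a head start towards a hyperphosphorylated form that escapes destruction. Not every substrate has such a form, so compare untreated translation with a portion incubated with alkaline phosphatase beads for 30 minutes at 37°C. Pass both through desalting spin columns to keep beads out of the extract.

If it stays slow, put the same translation into extract from nocodazole-arrested HeLa cells. Rapid loss there would point to a species or egg-specific difference.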